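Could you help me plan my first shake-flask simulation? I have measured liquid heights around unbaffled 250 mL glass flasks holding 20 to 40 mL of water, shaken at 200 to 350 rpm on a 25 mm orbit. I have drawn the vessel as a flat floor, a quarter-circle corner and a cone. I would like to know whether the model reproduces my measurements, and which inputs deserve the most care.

Contact-line heights are set by liquid moving across the wall, so they can respond strongly to a tiny change in its shape. Your quarter circle ends vertically while your cone leans inward, leaving a kink that glass lacks. Although the offset is under a millimetre, it can cost up to about 15 mm at the crest and tail and add a false shoulder.

1. Redraw the junction first. With maximum inner radius R, corner radius r and cone angle α from vertical, extend the arc through 90° + α. Start the cone at height r(1 + sin α) and radius R − r(1 − cos α).
2. Run a volume-of-fluid model with k-ω SST, 140 µm wall cells and a rotating acceleration of (2πn)²d₀/2, for n revolutions per second and orbit diameter d₀.
3. Trace liquid fraction 0.5 around the flask, far enough from the wall to clear any film.
4. Judge leading edge, crest and tail individually. Expect crests to match or sit up to 3 mm low.

Ordinary values for contact angle and surface tension will do, and you need not resolve the water film.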